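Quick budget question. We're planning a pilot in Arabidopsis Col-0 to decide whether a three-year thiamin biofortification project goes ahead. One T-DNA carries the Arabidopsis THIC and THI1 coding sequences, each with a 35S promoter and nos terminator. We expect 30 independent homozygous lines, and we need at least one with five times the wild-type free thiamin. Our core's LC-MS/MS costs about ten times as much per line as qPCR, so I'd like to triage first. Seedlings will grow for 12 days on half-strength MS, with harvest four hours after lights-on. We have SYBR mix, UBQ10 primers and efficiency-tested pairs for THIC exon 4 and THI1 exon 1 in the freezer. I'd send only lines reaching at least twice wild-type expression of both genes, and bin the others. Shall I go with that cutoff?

The cutoff is only useful if a line with five times the thiamin would reliably pass it, so I need to work out what those primers would see in such a line.

The transgenes carry coding sequences with nos terminators. The THIC copy therefore lacks the native 3′ UTR riboswitch and should escape its feedback. The resident THIC gene keeps it. If the construct works and thiamin diphosphate rises, the riboswitch shifts native transcripts towards unstable forms. Exon 4 primers cannot distinguish the two sources, so they report a transgene contribution added to a native contribution that may be shrinking. As an illustration, a transgene supplying 1.5 times the wild-type level, with the native message reduced to 0.3, reads 1.8 and is binned. Success itself could lower the score.

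THI1 has a different difficulty. Its native transcript is already very abundant in green seedlings, so even a good 35S insertion might not double the total. Requiring both genes to pass compounds the chances of rejection. After that, the messages must be translated and the proteins imported into plastids, where THIC needs an iron-sulfur cluster and THI1 is consumed after a single turnover. The product can then end up phosphorylated rather than free. Nothing here establishes that twofold RNA separates the winners from the rest.

The other worries seem minor. A fixed harvest time controls for circadian variation, the primer efficiencies are tested, and UBQ10 is a reasonable reference. Transgene-specific primers would remove the native signal, but I would still have no validated threshold.

How much would triage save? Taking one qPCR as the unit, measuring all 30 lines by LC-MS/MS costs 300. If half passed, triage would cost 180, saving the price of twelve LC-MS/MS samples. That is little against wrongly dropping a three-year project that needs just one good line.

I would skip the cutoff and send all 30 lines for free thiamin measurement, with Col-0 grown alongside, keeping every line until the results are in. I cannot say that the cutoff would discard your best line, but I am confident that the saving does not justify the risk.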